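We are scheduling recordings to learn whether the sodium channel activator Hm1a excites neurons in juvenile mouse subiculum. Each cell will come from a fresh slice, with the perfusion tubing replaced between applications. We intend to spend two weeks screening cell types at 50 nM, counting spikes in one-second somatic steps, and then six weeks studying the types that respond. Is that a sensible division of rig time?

Peptide carryover would be most people's concern, but fresh slices and tubing deal with that. The weak point is that everything depends on a screen that drives cells without using their inputs. If a treatment changes how incoming signals are strengthened, such a screen can reject real responders, and later work never revisits them.

Your somatic steps probably leave out dendritic amplification, so you might drop responsive cell types in the first fortnight. In neighbouring CA1, step rates can miss Hm1a even though it raises synaptically evoked spike probability in oriens interneurons and, with inhibition intact, wild-type pyramidal cells. For subiculum this remains a suspicion.

Spend the first block settling it with a synaptic screen. Omit blockers, stimulate the afferents from CA1, and choose for each cell an intensity giving four to six spikes per ten shocks at 1 Hz. Hold it fixed through drug application. Include pyramidal cells, and reserve interleaved sessions for vehicle. Ten trials per condition are too few to classify individual neurons, so allocate the remaining six weeks according to each cell type's average change in spike probability.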